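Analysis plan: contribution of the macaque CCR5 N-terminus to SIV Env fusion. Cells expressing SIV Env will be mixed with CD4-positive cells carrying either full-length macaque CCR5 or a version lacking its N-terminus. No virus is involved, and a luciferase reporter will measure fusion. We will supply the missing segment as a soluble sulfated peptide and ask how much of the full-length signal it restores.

Most people would mix cells and peptide at 37°C and take the signal as the limit of rescue. That could understate it. With at least one HIV-1 Env, rescue of truncated CCR5 by the sulfated peptide S22 rises severalfold when peptide is present throughout a cool hold. Supplying it for just the final 30 minutes is about as good as having no hold, so cooling and cell contact alone do not explain the gain.

Whether SIV Env behaves this way needs testing. We will borrow the S22 conditions and run two schedules:

1. Add 200 μM peptide as the cells are combined, keep it present for 2 h at 27°C, then incubate for 2 h at 37°C.
2. Add the same dose and incubate directly for 2 h at 37°C.

Each will include no-peptide and full-length wells. Rescue will be the signal with peptide minus the signal without it, divided by that schedule's background-corrected full-length signal.

If the hold clearly raises peptide-dependent fusion, we will map the domains using it, with peptide from the outset. Otherwise we will work directly at 37°C.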